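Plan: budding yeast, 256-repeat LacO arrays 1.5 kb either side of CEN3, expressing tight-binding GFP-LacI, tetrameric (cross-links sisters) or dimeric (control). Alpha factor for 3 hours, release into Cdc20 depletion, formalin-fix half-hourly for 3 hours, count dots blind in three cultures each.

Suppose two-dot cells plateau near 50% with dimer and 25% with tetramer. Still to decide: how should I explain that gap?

Let's draw a metaphase spindle with sister CEN3s attached to opposite poles. Without Cdc20, cohesin stays intact, but the spindle pulls the chromatin around the centromeres apart. Our arrays sit inside that stretching region, so they flicker between one dot and two. A 50% plateau with the dimer is a sensible snapshot of that breathing. The tetramer can bind operators on both sisters, giving us many bridges just where they would separate.

Could the tetramer strain simply reach metaphase later? To halve the score, about half its cells would have to lag throughout the plateau. We are following them for three hours, well beyond the roughly one hour needed to build a spindle, and a lag would give a curve that keeps climbing. That is a poor fit.

Could the tetramer instead damage the kinetochore, leaving sisters unattached or attached to one pole? That also gives one dot, but it would have to affect about half the chromosomes persistently. The arrays are 1.5 kb from a centromere only about 125 bp long, the dimer controls for tight protein binding there, and the arrest gives ample time to correct attachments. Linking sisters should, if anything, help them bear tension. This seems unlikely, although normal CEN3 segregation after restoring Cdc20 would confirm it.

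So we should explain the gap as tetrameric LacI tethering the sister arrays and opposing their separation by the spindle, roughly halving the fraction visibly apart at any moment. The remaining 25% makes sense because the bridges are noncovalent and can yield under load. One dot means closer than our resolution, roughly 0.25 micrometres, and does not imply an absence of tension. Fixed counts can't tell us whether separations are rarer or shorter, but reduced separation through tethering is the right reading.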